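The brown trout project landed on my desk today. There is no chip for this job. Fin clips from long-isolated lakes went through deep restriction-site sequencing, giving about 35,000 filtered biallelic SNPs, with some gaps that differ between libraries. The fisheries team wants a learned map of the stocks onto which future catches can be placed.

Sequencing leaves holes, so it is tempting to train a contrastive encoder on copies with extra holes. But these are still diploid allele counts, and every surviving call would be exact. I should expect masking alone to misplace new fish several times as often as allele flipping would, even with much heavier masking.

My loader must therefore introduce unmarked wrong calls. Each time it makes a view, it will:

1. Sample f and m independently from Uniform(0, 0.99).
2. Shift each called genotype by one allele with probability f, sending 0 and 2 to 1 and tossing a fair coin between 0 and 2 for heterozygotes.
3. Hide calls with probability m, then one-hot encode all four states.

I won't cap f at our sequencing error rate, since its job is to shape learning. Views of the same fish are positives, and other fish are negatives.

I have no direct evidence for this assay, so I'll test reserved fish with flipping on and off. I'll also remove a shared 20% of loci within groups of them and check that they don't cluster by gaps.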